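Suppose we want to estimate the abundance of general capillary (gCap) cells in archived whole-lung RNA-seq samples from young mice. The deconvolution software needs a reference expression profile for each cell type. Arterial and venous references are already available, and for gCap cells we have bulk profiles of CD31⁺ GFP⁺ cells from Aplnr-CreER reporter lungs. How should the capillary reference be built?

First obtain a reference with demonstrated arterial and venous depletion. Because the driver also labels those vessels, each gene's measured expression is

M = (1 − a − v)G + aA + vV,

where G, A and V are gCap, arterial and venous expression, and a and v are the contaminating RNA fractions. Using M as G credits other vessels' RNA to capillaries. Imaging suggests roughly 4% of labeled cells, but cannot supply a or v. Shared genes like Gpihbp1 reveal little, so try a CD157⁻ Kit-high sort, accepting it only if Slc6a2, Amigo2 and Gja5 fall. Otherwise, derive G from single-cell profiles.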